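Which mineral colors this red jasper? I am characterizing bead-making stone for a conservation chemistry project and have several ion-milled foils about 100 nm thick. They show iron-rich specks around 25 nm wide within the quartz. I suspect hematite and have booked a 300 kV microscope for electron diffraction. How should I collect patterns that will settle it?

**Best answer:** Your specks occupy only a quarter of the foil's thickness. Quartz will dominate their patterns and add double-diffraction spots that subtracting its known reflections leaves behind.

Try amorphizing the quartz first. Save a pattern, then illuminate the whole selected area at imaging intensity, condensing gradually if necessary. Stop when a halo near 4 Å replaces the quartz spots, and index the sharp spots that stayed in place.

This selectivity is an informal observation for greenalite and siderite, so test a spare speck. If it fades equally fast, use low-dose nanobeam diffraction where specks span the foil.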